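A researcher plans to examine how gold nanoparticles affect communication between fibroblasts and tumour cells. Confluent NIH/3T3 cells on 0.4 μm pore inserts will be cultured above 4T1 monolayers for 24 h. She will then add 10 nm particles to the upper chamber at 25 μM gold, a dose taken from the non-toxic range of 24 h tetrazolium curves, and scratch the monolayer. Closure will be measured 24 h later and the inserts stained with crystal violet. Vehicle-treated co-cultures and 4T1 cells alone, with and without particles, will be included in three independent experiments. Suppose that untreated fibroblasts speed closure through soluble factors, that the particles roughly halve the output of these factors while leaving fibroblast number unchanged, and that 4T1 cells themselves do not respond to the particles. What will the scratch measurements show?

Consider what a fibroblast on the insert experiences. It spends a day secreting through pores too small for it to cross, then meets the particles and takes them up over several hours. Could it become leaky and spill contents that alter closure? That would require appreciable injury, which is unlikely at about 5 μg/mL gold with normal tetrazolium readings and unchanged cell number. Any particles reaching the lower chamber meet cells that do not respond to them.

Meanwhile, a 4T1 cell at the new wound edge has already had a day of full stimulation, and that support fades gradually. The usual rinse and medium change after scratching removes the accumulated factors. If the old medium were kept, steady secretion of stable factors would make average exposure only about a sixth lower with particles, as a rough estimate. She should therefore refresh both chambers when she scratches and doses. Lingering stimulation inside the cells may then soften the early difference, but it would have to last nearly the whole day to erase it.

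You should see the greatest closure in vehicle-treated co-cultures, less in particle-treated co-cultures, and the least in 4T1 cells alone, which will be alike with and without particles. Crystal violet staining should be similar across inserts. Provided the gaps are still open at 24 h, the particles will remove part of the fibroblasts' advantage, though not necessarily half, since migration need not scale linearly with factor concentration.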